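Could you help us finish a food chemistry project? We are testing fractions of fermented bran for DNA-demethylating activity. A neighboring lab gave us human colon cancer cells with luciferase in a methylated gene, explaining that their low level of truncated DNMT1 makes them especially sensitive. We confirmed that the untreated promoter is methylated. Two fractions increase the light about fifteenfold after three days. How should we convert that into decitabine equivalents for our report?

Hold off on the conversion, because it assumes that all the extra light comes from demethylation. In cells like yours, blocking class I HDACs, EZH2 or EED can by itself lift the signal by an order of magnitude or more while methylation stays put. The likely reason is that the shortened DNMT1 is a poor scaffold for repressors. Fermented material may contain butyrate, an HDAC inhibitor, so this is a practical concern.

First, bisulfite-sequence the promoter after treatment with each fraction, vehicle and decitabine. Your check of untreated cells cannot show how the fractions act.

Next, run 72-hour dilution series beside 300 nM mocetinostat and 1 µM tazemetostat, expressing each signal relative to vehicle in the same line. Include parental cells and, if available, a UHRF1 hypomorph. Both should respond far less to histone-directed activity. These controls matter because the behavior is documented for just one allele and cell background.

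Report demethylating activity only if methylation falls. Otherwise, report reactivation and use promoter ChIP to look for increased H3K27ac or decreased H3K27me3.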